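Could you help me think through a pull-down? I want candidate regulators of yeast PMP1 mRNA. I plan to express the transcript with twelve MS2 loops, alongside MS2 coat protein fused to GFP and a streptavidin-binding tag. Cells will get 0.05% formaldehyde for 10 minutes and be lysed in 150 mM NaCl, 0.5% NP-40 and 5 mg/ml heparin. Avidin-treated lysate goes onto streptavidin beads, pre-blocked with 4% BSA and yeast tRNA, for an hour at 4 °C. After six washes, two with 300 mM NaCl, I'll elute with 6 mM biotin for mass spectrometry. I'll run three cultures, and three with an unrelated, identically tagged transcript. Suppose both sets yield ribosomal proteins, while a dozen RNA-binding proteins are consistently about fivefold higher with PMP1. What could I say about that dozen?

The first thing I would consider is untagged mRNA sticking to the beads or coat protein and bringing its own proteins. Some will, but BSA, tRNA, heparin and the salt washes suppress this, and the control has the same surfaces and nearly the same transcriptome. To create your dozen, that background would have to be consistently fivefold greater in the PMP1 strain, which is unlikely.

Heparin does more than inhibit RNases. It competes with RNA for proteins, and your mild crosslinking will secure only some contacts. It can also bind the positively charged avidin. Both samples get this treatment, so the likely cost is missed partners. Competition also helps by discouraging new associations after lysis.

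The loops could stabilize the two transcripts, or their decay fragments, differently, giving unequal bait recovery. A fivefold difference is possible between unrelated RNAs, but it should lift general mRNA-binding proteins too. If Pab1 and the ribosomal proteins are comparable while only this dozen rises, that explanation is weak. RT-qPCR on the eluates would confirm it.

You could reasonably say that the dozen preferentially associate with tagged PMP1 mRNA relative to your control transcript, making them good candidate regulators. Shared ribosomal proteins are expected from translated messages and background, and do not undermine that reading. Association may be indirect and does not yet establish regulation, so I would next test the strongest candidates by reciprocal pull-down of untagged PMP1 mRNA, then see whether removing them changes its abundance, localization or translation.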